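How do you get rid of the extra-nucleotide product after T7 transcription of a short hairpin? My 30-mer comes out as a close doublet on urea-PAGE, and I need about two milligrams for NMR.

Reorder the template strand with 2'-O-methyl groups on its two 5'-terminal nucleotides, which greatly reduces nontemplated addition by T7. Test 20 to 50 µL reactions with 4 mM of each NTP and 15 to 35 mM magnesium, then scale the best to about 10 mL.

Remove residual N+1 on long 20% urea gels, loading lightly enough to keep the bands apart. UV shadow briefly, electroelute, and budget for losing half. Check the mass, since the doublet could instead be N and N-1.

If heterogeneity persists, a 3' HDV ribozyme gives a precise end, though it leaves a cyclic phosphate. Before NMR, exchange thoroughly to remove acrylamide contaminants, then heat and snap-cool while dilute to favor hairpin over duplex.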